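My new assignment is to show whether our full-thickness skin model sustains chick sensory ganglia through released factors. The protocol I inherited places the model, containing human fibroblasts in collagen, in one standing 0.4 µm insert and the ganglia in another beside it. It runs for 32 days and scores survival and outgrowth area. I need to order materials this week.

The duration bothers me. By three weeks or so, fibroblasts could be in the other insert, laying matrix over the ganglia. Ganglia shed their own spindle-shaped cells, so I could easily score visitors as outgrowth. The evidence is thin and labs disagree, which means I have to look in our plates.

My priority purchase is therefore a human-specific nuclear antibody. I'll confirm that it stains the skin model and leaves unexposed ganglia blank. At the end, I'll take pictures before disturbing anything, then stain the ganglia with their whole fringe attached. Floors and both membrane sides get DAPI.

I also need extra inserts for cell-free gels, empty partners and spares to fix in weeks two and three. An empty partner staying clean won't vouch for the ganglia. Weekly inspections should help show whether the benefit comes before any visitors.

I'll tally invaded wells, compare outcomes with and without them, and run a filtered conditioned medium group to test released factors directly. I won't write "contact-independent" on the strength of pore size.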